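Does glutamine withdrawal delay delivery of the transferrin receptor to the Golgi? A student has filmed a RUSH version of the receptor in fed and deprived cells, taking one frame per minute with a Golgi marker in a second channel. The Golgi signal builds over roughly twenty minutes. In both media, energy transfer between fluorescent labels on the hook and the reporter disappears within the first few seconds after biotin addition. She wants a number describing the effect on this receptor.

Each molecule must first come off its hook and then travel. Treat these as successive first-order steps with rates r and k, where r covers biotin uptake and unhooking. The mean arrival time is 1/r + 1/k, and the fraction delivered is

F(t) = 1 − [r exp(−kt) − k exp(−rt)]/(r − k).

Swapping r and k leaves this expression unchanged, so arrival curves alone cannot distinguish slow release from slow transport. When a treatment might lower r, it could delay every RUSH cargo, and a general export claim requires another release mechanism plus an untriggered endogenous cargo.

Here, the energy transfer measurement shows that release takes only seconds in both media. Thus r greatly exceeds k, and the expression reduces to

F(t) ≈ 1 − exp(−kt).

The usual fit applies. The student should convert Golgi intensity G to F = (G − Gbaseline)/(Gmax − Gbaseline) and fit each cell up to its peak. Setting F to one half gives a half-time of ln(2)/k. The deprived-to-fed half-time ratio, with a confidence interval from independent experiments, answers her question about this receptor.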